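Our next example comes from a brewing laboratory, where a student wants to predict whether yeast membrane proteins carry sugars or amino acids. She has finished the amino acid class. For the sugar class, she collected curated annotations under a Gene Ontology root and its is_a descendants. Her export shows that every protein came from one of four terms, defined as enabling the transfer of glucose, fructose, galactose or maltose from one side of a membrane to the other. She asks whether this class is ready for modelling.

Think about when a search like hers goes wrong. A protein inherits its class through links between terms, and those links are claims that can be mistaken. The 2025-03-16 release, for instance, puts glutamate-gated ion channels beneath amino acid transporters. Those channels respond to glutamate, but conduct inorganic ions. Filtering for curated evidence lets them through, because they really are glutamate-gated channels. In such a case, you remove the misplaced term and its descendants before gathering proteins.

For that to happen, however, some term that fails your class definition has to contribute proteins. So let us walk through her case.

First, identify the terms that supplied the proteins. Her export has done this, and there are four.

Second, compare their definitions with the class. Glucose, fructose, galactose and maltose are all sugars, and each definition says that the sugar crosses the membrane. This settles the matter. Had one term described only sensing glucose, we would have traced its ancestry, but all four describe transport.

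Third, decide which terms to allow. She keeps them all. You might wonder about odd terms elsewhere beneath the root, but a term that supplies no proteins cannot mislabel any of hers.

Fourth, take the proteins with curated annotations to those terms and count each once. A carrier annotated for both glucose and fructose is still one example. She should save the release date with the list, since a later download may differ.

Fifth, make the ordinary summary of protein families, compute the features, and cross-validate. Close homologues should share a fold, and scaling should be fitted on the training folds alone. She has no reason to discard a real sugar carrier merely because its sequence looks unusual.

So the answer to her question is yes. The standard search gave her the class she intended, and she can begin modelling without cutting any branch.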